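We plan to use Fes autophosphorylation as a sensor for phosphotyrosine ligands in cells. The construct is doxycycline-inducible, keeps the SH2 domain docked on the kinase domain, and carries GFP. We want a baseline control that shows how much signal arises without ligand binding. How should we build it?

Best answer: Your control must remove one function from a module that has two, and alterations seldom respect such boundaries. In deletion mapping, cutting out one region can inactivate its untouched neighbour, possibly by distorting it. If your control similarly impairs the kinase contact, the baseline will be too low, and you'll credit too much signal to ligand.

The obvious choice, changing the pocket arginine to methionine, preserves the fold but can perturb the activating surface even without ligand, though the effect on activity is unresolved. So prepare several pocket variants and wild type as ¹⁵N-labelled domains. Compare their ligand-free ¹H-¹⁵N HSQC spectra under matched conditions, and place the changed residues on the active-state structure. Use a variant only if it loses binding and leaves the interface peaks in place.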